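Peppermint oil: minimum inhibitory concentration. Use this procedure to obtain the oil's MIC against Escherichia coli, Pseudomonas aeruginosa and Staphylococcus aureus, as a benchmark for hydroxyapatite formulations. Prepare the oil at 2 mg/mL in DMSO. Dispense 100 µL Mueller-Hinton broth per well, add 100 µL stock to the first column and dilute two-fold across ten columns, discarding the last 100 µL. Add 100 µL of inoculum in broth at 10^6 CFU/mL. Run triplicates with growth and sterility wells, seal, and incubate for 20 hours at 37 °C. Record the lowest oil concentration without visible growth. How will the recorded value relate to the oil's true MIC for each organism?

A serial dilution dilutes the solvent in step with the test substance. Here the stock is essentially neat DMSO and is halved twice in the first column, once by broth and once by inoculum. Column 1 therefore contains 500 µg/mL oil in 25% DMSO, column 2 contains 250 µg/mL in 12.5%, and column 3 contains 125 µg/mL in 6.25%.

DMSO alone generally prevents visible bacterial growth at roughly 10 to 20%, with P. aeruginosa often the most sensitive of these three and S. aureus more tolerant. Peppermint oil usually needs roughly 0.5 to several mg/mL against S. aureus and E. coli, and often considerably more against P. aeruginosa. The solvent thus becomes inhibitory at oil concentrations that would probably allow growth. The growth and sterility wells cannot reveal this.

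The recorded value will probably be 250 or 500 µg/mL for each organism, possibly 125 µg/mL for P. aeruginosa, and will mainly reflect DMSO tolerance. It will tend to understate the true MIC, most severely for P. aeruginosa, and cannot serve as a benchmark for the formulations.

Instead, disperse the oil directly in broth with a non-inhibitory amount of Tween 80, or use a much more concentrated stock, keeping final DMSO at about 1% or less. Extend the range to roughly 20 mg/mL and run a matching vehicle-only series for each organism. If growth persists throughout, report the MIC as above the highest concentration tested.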